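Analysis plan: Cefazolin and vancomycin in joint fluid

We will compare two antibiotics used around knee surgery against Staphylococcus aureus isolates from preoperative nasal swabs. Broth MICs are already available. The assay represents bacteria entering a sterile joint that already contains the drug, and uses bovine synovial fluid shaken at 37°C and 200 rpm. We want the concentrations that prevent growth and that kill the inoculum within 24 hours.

Dosing time needs special planning when bacteria grow in synovial fluid before meeting a drug. From 10^5 CFU/ml, shaken S. aureus forms 5–30 µm aggregates in roughly 6 hours and visible clumps by roughly 9. Either can occur in an infected joint, and efficacy may depend on which is present. Treatment studies should therefore pilot their timing and test both.

Here the drug is present when the bacteria arrive. There is no untreated growth period and no preformed aggregate size to select. Ordinary exposure from inoculation is correct, and a delay would answer a different question.

1. We will prepare twofold dilutions of each drug in synovial fluid and in broth, with drug-free and uninoculated controls.
2. We will add freshly suspended bacteria to about 10^5 CFU/ml and plate the inoculum to confirm equal loads in both media.
3. After 24 hours, we will centrifuge the plates and record the lowest concentration without growth as the MIC.
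4. Survivors may clump during exposure, so samples for counting will receive 5 minutes of bath sonication followed by proteinase K at 100 µg/ml for 30 minutes at 37°C. We will check dispersal on a Gram stain before plating.
5. We will calculate log reduction as log10(starting CFU/ml) minus log10(final CFU/ml). The lowest concentration giving at least 3 logs, or 99.9% killing, will be reported as bactericidal.
6. We will compare the drugs within each isolate across independent runs, and report the ratio of synovial fluid MIC to broth MIC.

Synovial fluid alone can raise MICs about 4- to 32-fold. Laboratories do not all find the same effects, so we will check this against our paired broth wells and will not use it to accept or reject runs. Our conclusions will cover prophylaxis only.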